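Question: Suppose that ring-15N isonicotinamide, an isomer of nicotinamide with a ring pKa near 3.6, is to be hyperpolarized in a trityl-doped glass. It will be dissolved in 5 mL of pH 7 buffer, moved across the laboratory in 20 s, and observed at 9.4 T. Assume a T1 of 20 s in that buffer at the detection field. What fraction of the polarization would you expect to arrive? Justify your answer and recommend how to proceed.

Model answer: The tempting figure is exp(−1), or 37%, but it applies a high-field constant to time spent at low field. The two relaxation rates can differ greatly, particularly, it is suspected, where the labelled atom can gain and lose a proton. A small protonated fraction doesn't establish that such exchange is harmless.

Isonicotinamide has an exposed ring nitrogen, as nicotinamide does. The latter can have a low-field T1 of a few seconds in neutral water, despite a pKa of 3.35. Similar behaviour here would leave around 0.1% or less, and might be misread as failed polarization. This is a suspicion, since the isomer's rate cannot be deduced, and findings for nicotinamide itself vary among laboratories.

Nicotinamide does suggest what to test. Its ring label can survive in ordinary water at pH 12–13 without a protective additive or transfer magnet, and its lifetime improves long after protonation seems negligible. D2O doesn't rescue its neutral transfer, and can lower T1 and polarization in base.

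Run a series at final pH values of about 7, 9, 11 and 13, holding the volume and transfer time constant. For the highest, start from ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Add base only at dissolution, and inspect the spectra for hydrolysis. Divide each liquid signal by its solid-state signal, and choose the pH at which most survives.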